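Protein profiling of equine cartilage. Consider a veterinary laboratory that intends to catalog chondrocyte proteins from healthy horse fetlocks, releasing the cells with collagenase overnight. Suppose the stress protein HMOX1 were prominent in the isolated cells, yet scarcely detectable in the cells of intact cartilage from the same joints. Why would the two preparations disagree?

In human osteoarthritic knee cartilage, living chondrocytes change expression during overnight digestion, reaching roughly a hundredfold more HMOX1 than previously fixed cells. Horse cells may respond likewise, but that needs checking.

Halve cartilage from three or four horses. Fix one half before digestion (0.1% paraformaldehyde, 2 hours, 4°C) and the other afterward. Immunoblot equal cell numbers for HMOX1 and your proteins of interest. Where those proteins consistently differ by more than 1.5-fold, either half could be distorted, so adopt fixation before digestion and verify them in intact cartilage.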